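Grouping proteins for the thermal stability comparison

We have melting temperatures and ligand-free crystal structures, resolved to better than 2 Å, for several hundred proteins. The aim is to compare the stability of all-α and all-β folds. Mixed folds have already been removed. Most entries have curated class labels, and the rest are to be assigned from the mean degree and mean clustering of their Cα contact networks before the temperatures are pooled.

Cα networks reveal these classes near a 5.5 Å contact limit, blur them at the usual 7–8.5 Å, and dwindle almost to the backbone at 5.0 Å. An unchecked default can therefore put melting temperatures in the wrong group.

1. Build networks over 5.0–8.5 Å, including chain neighbours, with 0.1 Å spacing below 6 Å. This step matters most, because coarse spacing can miss the window and make good descriptors look inadequate.
2. Record 2E/N for E links and N residues, and the mean of 2t/[d(d−1)] for residues with d neighbours sharing t links. These capture contact density and the triangles that helices favour.
3. Regress class on both values logistically at each limit, choosing the limit on training entries only. This keeps the test honest.
4. Check each class on withheld families, because close relatives inflate accuracy.
5. Log the range of limits that works, so that others know how little margin there is.
6. Assign the unlabelled proteins, then compare temperatures with and without them to see whether the conclusion depends on predicted labels.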